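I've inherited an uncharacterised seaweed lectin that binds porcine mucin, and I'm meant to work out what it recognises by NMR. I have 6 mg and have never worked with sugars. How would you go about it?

I'd narrow the field before using NMR, because mucin carries many different glycans. Send about 0.2 mg for a glycan array, or try blocking mucin binding on a plate with galactose, GalNAc, GlcNAc, fucose, mannose, lactose and neutralised sialic acid at 50 mM. Include yeast mannan and fetuin, since many seaweed lectins ignore simple sugars.

Then test hits by saturation transfer difference (STD) NMR, which needs no labelling. Use 20 µM lectin and 1 mM sugar in deuterated buffer, saturating for 2 seconds near −0.5 ppm, with a protein-free control. A 3 mm tube takes about 0.1 mg of a 30 kDa protein. Buy methyl glycosides where possible, as free sugars give two sets of peaks.

If only a glycan's terminal sugar shows STD, test that sugar's methyl glycoside and the glycan with a different linkage. STD misses some contacts, so if neither binds, the silent neighbour probably matters too.

Confirm by competition, and try calorimetry if a good inhibitor shows no STD, because tight binders can be silent.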